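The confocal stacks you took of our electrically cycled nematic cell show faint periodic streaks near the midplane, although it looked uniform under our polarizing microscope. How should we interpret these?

My best guess is residual director distortion from cycling, such as thin walls or disclinations, although an imaging artefact needs excluding. A polarizing microscope integrates through the thickness and can miss these, especially if you viewed the cell under voltage.

First, rescan with the sample rotated, then at a different zoom. Real structure follows the sample and keeps its spacing in micrometres, whereas scan artefacts don't. Next, rotate the excitation polarization, which should change the contrast of a director distortion. Spacing that matches an alignment or electrode pattern suggests a structure templated by it.

Finally, image the same area after heating to isotropic and cooling slowly. If the streaks vanish and return with cycling, the cell retains an electrical memory. If they persist, suspect the alignment layer or interference fringes.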